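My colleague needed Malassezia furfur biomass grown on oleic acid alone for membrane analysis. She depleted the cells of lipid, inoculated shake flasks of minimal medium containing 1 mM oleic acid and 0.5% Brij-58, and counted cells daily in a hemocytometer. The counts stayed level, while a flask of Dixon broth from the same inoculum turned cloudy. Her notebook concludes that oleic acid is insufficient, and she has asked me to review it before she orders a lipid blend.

Level counts arise when living cells lack a usable lipid, but also when a usable lipid comes in an unsuitable carrier. Starved M. furfur does not multiply on oleic or palmitic acid in Brij-58, despite that detergent's success with Saccharomyces synthase mutants. Counting cells from flasks is as vulnerable to this as reading a microplate. The Dixon flask establishes only that her inoculum was alive.

I recommend repeating the culture with Tergitol NP-40, taking care not to substitute Nonidet P-40. She should dissolve 10 mM oleic acid in warm 10% Tergitol, filter it, and use 5 ml per 50 ml of final culture. The inoculum should be prepared without Tween and starved for three days, because leftover lipid may explain the slight growth once attributed to Brij media.

With shaking at 33°C, counts should climb on oleic acid and remain level in a flask containing only 1% Tergitol as its supplement. Strain coverage is thin, so small cultures comparing both carriers, with and without palmitic acid, should precede scaling up. The blend can wait.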